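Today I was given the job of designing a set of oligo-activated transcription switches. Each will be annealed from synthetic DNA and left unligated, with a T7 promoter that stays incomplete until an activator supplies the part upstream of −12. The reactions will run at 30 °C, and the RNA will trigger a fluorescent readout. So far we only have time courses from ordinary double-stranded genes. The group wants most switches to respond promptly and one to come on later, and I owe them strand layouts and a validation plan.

My biggest decision is which strand the activator completes, since that strand will carry the nick. My instinct is to protect the template because the enzyme reads it, but that would make every switch slow. At −12, a template nick gives close to intact performance, while a non-template nick roughly doubles the wait for a response. Poorer polymerase binding is only a possible explanation.

For the prompt switches, I'll draw the non-template strand as a single piece containing the upstream docking arm, promoter and transcribed sequence. Its partner will cover the transcribed sequence and continue through −12, ending there with its 3′ end. The activator will provide the rest of the template-side promoter, plus enough complement to hold the arm firmly. I'll use at least one equivalent.

For the late switch, I'll leave the template whole and divide the non-template strand. That delays one gene with no change to its promoter sequence. Using less enzyme would drag all the others back too.

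Validation needs both layouts, an intact promoter and wells lacking activator. They must share a transcript and an enzyme batch, so our old curves won't serve as controls. I'll titrate DNA up to about 100 nM and polymerase across 1–4 U/µL, logging onset delay and time to half response. I expect the non-template nick to stay slower throughout, and that alone won't send me back to reanneal.

Where RNA lights the reporter directly, I'll compare initial slopes. Where it first has to use up an inhibitor, I'll estimate half-response time = lag + (free inhibitor + half the target concentration) / RNA production rate. That requires steady transcription and quick one-to-one binding. Overnight readings could saturate and erase the difference.

I shouldn't promise exactly twofold, or that a template nick is free, since the support is sparse and indirect. Our own curves will set the schedule, and any new temperature, nick position, promoter variant or polymerase will need fresh ones.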